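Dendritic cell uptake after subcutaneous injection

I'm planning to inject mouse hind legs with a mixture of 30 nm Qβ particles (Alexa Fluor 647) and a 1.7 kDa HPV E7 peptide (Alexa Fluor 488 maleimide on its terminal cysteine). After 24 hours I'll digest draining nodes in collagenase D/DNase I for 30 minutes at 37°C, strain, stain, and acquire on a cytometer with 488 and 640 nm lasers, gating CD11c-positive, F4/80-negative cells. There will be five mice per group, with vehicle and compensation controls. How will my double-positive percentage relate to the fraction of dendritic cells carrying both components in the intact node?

The cytometer scores each cell by its fluorescence, so the first question is whether such a small peptide could be present yet invisible. Detection depends on the number of dyes per cell, regardless of what carries them. Alexa Fluor 488 is bright, stays fluorescent in acidic endosomes and is stably attached by the maleimide. Roughly a thousand to a few thousand copies should clear autofluorescence, so substantial uptake will register even though traces will not. A weak signal would most likely reflect rapid dispersal of the peptide into blood, while Qβ drains efficiently to the node.

Processing should change little. Any free label is greatly diluted in the digest, and 30 minutes is short relative to the 24 hours of uptake in the animal.

With singlet gating, compensation and thresholds set on the vehicle mice, your double-positive percentage should therefore approximate the fraction of CD11c-positive, F4/80-negative cells carrying appreciable amounts of both labels in the intact node. Expect it to be low, limited by peptide delivery.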